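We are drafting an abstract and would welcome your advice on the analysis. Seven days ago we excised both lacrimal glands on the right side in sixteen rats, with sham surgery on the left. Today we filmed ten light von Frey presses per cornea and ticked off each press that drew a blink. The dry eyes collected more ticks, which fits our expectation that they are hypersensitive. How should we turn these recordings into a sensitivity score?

Ticking off any blink mixes responses to pressure with blinks on withdrawal. This soon after excision, the former can fall while the latter become frequent, so your apparent hypersensitivity could conceal a reduced response.

Rescore the films blind. Your sensitivity score is 100 × presses with closure beginning during contact / valid presses. Report separately the percentage with closure beginning only just after withdrawal, plus the total. This reversal is not widely tested, so see what your films show, and claim mechanical hypersensitivity only if the contact score itself exceeds sham.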